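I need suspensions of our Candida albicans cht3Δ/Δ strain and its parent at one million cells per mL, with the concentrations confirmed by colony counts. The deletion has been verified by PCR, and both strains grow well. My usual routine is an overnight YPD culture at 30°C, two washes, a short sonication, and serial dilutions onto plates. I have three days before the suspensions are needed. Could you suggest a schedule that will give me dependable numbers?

Replace the overnight broth with two passages on Winge agar. Without Cht3, cells grown in YPD broth remain attached in chains and clusters at either 30°C or 37°C. A cluster yields just one colony, so particles averaging five cells would make your count about fivefold too low. Reaching stationary phase does not cure this, and sonication may leave the septal connections intact. The defect depends on growth conditions, however, and on this nutrient-poor agar you can expect the mutant to separate much like its parent.

1. Pour plates containing 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. At 6 pm on the first day, streak both strains and incubate them at 30°C for 24 hours.
3. At 6 pm on the second day, restreak onto fresh Winge plates for 14 hours at 30°C. Also start a YPD broth culture of the mutant, solely as a positive control for clustering.
4. At 8 am on the third day, collect the cells directly from the plates, wash them, and resuspend them in PBS. Do not insert a broth subculture. Liquid Winge is no substitute either, since it is also used to induce filaments.
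5. Examine a few hundred particles per strain and calculate m, the number of cell bodies divided by the number of particles. Both plate samples should have similar values and contain mainly single cells and budding pairs.
6. If they pass, count in a hemocytometer, adjust to one million cells per mL, and plate your dilutions. Remember that a budding pair also gives one colony.

Do not skip the microscope check, because the evidence for normal separation on these plates is limited and qualitative. A normal-looking mutant is no reason to doubt your PCR, and the broth control should still show the defect. Record the medium and growth phase alongside your counts.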